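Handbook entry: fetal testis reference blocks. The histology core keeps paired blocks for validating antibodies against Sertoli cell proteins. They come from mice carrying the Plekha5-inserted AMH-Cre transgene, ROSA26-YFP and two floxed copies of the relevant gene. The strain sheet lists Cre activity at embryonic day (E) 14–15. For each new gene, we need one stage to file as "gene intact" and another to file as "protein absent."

Stain an early series before labeling any block, and do not file E12.5 as intact on the strength of the strain sheet. This driver can activate the reporter in essentially all Sertoli cells by E12.5, with protein disappearing about a day later. A published deletion date shows only that recombination had happened by then.

1. Collect E11.5, E12.5 and E13.5, adding E14.5 to confirm loss or catch a stable protein. Onset can only be documented by sampling before labeling is complete. Sex E11.5 embryos by PCR, since they lack cords.
2. When litters are scarce, stain E12.5 first. Move earlier if it is fully labeled, and later only while protein persists.
3. Include Cre-positive reporter embryos with wild-type target alleles, which show labeling without knockout effects.
4. Stain for YFP, the target (with an already trusted antibody) and an independent marker. AMH and SOX9 can fade in mutants. GATA4 and WT1 are alternatives, but they label other somatic cells, so also use position within cords.
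5. Exclude the PAX8-positive rete testis, where the driver is inactive. Check neighboring cells that express the target, because they show that staining worked.
6. For each embryo, divide YFP-positive Sertoli cells by all Sertoli cells. Then divide YFP-positive cells lacking protein by all YFP-positive cells. Two fractions are needed because RNA and protein outlast excision.
7. Confirm excision by PCR on sorted fetal YFP-positive cells. Newborn tissue can mislead because recombined cells may have died.
8. Record each transition as an interval. If the earliest stage is fully labeled, write "recombined by" that stage and use Cre-negative littermates for the intact block.

The early timing rests on one colony and one target, E11.5 is not a proven negative, and other labs' results are mixed. Check it with this series for each allele, background and reporter.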